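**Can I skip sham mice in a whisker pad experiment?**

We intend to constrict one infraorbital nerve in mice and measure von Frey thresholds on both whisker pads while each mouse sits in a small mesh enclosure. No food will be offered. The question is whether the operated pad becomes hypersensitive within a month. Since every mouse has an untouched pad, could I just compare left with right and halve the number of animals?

**Best answer**

After one-sided facial nerve injury, it can be the untouched side that changes. In fasted, hand-fed male Sprague–Dawley rats with a constricted mental nerve, the uninjured chin's threshold roughly doubles by three weeks while the injured side's stays stable. That gap looks just like hypersensitivity.

Mice, whisker pads and mechanical tests without food are untested in this respect, so do not assume that your opposite pad holds still. Leaving out food is no guarantee: the rise may depend on reward, but it could also come from the injury dulling both sides while hypersensitivity masks the change on one.

Take three preoperative baselines on each pad, then test blind every few days. Choose filaments that bracket your own baselines with room above them, since the 40 g range used for rat chins is no guide to mice. Plot each pad's raw threshold over time, and extend the series if readings collect at the top.

Keep the sham mice, and call the operated pad hypersensitive only if its threshold falls relative to both its own baseline and theirs.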